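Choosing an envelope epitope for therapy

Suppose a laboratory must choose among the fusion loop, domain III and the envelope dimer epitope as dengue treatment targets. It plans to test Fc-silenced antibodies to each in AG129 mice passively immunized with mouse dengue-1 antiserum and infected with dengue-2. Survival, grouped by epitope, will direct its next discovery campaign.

A hasty comparison could dismiss an entire epitope for a failure peculiar to one serum. Certain silenced antibodies that fail in these animals with a mouse antiserum do protect with a human one.

First compare the mouse serum with two or three human sera on K562 cells, at and threefold around each enhancement peak. Measure suppression by each antibody at 1,000 ng/mL, including potent and nonbinding controls, and rank on this alongside neutralization. Confirm in mice. Pursue epitopes whose antibodies protect against both serum types, keeping those with mixed outcomes as fallback targets.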